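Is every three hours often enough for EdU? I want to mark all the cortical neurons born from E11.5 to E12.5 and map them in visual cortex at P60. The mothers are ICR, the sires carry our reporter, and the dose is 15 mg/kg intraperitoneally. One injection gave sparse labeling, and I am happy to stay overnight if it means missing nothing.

That is probably too often to get any P60 mice. Even four-hour spacing at this stage can lose almost every pup to stillbirth or abandonment, despite being workable a day earlier. Set the schedule by survival, and measure coverage afterward. Give four injections of 15 mg/kg, six hours apart, starting at noon on E11.5. Expect live litters and roughly five times your single-dose labeling. Exact survival is unknown, so watch a pilot through delivery and nursing, and use fewer, more widely spaced injections if many pups die.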